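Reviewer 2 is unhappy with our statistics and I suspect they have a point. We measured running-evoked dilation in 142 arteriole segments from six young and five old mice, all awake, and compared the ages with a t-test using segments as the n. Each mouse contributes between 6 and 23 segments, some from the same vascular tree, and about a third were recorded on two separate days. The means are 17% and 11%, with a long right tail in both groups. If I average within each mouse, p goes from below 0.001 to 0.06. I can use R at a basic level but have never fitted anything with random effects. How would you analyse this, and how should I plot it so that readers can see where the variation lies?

The reviewer is right. Age varies between mice, so you have 11 independent units, and the segment-level test overstates your evidence. I would fit a mixed model, but expect a p value near 0.06, because your mouse averages are already a valid analysis.

1. Make one row per recording, with columns for dilation, age, mouse, tree, segment and session. Give every tree, segment and session a unique label, keeping segment labels the same across days.

2. Log-transform dilation to handle the tail. If any values are zero or negative, use the log of peak over baseline diameter instead, although this removes less skew.

3. Install lmerTest, pbkrtest and emmeans, then run the code below. Each bracketed random term lets measurements from the same source resemble one another.

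```r
library(lmerTest)
library(emmeans)
m <- lmer(log(dilation) ~ age + (1|mouse) + (1|tree) +
            (1|segment) + (1|session), data = d)
summary(m)
e <- emmeans(m, ~ age, type = "response")
summary(pairs(e), infer = TRUE)
```

4. Check plot(m) and qqnorm(resid(m)) for fanning or strong skew. The age comparison should have roughly nine degrees of freedom or fewer. A singular fit usually means one variance is estimated as zero. If that causes trouble, average the repeat days and drop segment and session, always keeping mouse.

5. Report the ratio between ages with its 95% confidence interval, alongside the mouse-average test. If the interval includes one, say that the estimate suggests a reduction but remains uncertain.

For the figure, give each mouse its own column, grouped by age, on a log axis if values allow. Show segments as small dots coloured by tree, mouse means as large symbols, and the model estimates and intervals beside each group. A second panel plotting day one against day two shows repeatability.

Before resubmitting, check whether the old mice ran more slowly or had different baseline diameters, since either could contribute to the difference.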